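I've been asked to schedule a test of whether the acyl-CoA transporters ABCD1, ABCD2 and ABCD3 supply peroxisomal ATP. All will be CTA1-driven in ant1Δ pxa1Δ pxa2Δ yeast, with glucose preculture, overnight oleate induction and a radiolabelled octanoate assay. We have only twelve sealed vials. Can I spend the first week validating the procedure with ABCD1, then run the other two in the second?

That timetable lets one protein vouch for its relatives while an extra binding partner is around. Such a partner can take capacity away from the measured reaction, and how much depends on the protein. I recall that a DNA mismatch sensor can all but shut down strand displacement by a polymerase, perhaps by occupying the clamp that they share.

Here, oleate becomes oleoyl-CoA, which ABCD2 and ABCD3 handle well, probably at ATP's expense. ABCD1 favours longer chains and escapes masking. Week one would reassure me, and week two would deliver two false negatives.

I'll build both weeks around ethanol cultures, which have enough β-oxidation for octanoate measurements. Each run needs at least 24 hours in selective 0.5% glucose, a night at 28°C on 2% ethanol without oleate or Tween 80, the one-hour assay, and another night trapping CO₂. That makes four days per run, with vials reserved each time for ethanol-grown empty vector.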